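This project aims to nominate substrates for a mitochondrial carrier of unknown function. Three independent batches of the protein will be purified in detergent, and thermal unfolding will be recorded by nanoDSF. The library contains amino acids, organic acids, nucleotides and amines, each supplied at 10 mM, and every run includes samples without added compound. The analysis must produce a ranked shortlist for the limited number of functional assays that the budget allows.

Every hit will be tested on carriers with known, unrelated substrates before it enters the shortlist. Comparison with buffer alone is inadequate because glycine and alanine, at the planned concentration, can raise a carrier's melting temperature (Tm) by approximately 0.5–1°C without being recognized as substrates. Such shifts can repeat closely, cluster by chemistry and stand out from an otherwise negative library. None of those features will count as evidence of specificity.

**Initial hits.** We will compute ΔTm = Tm(with compound) − Tm(without compound) within each batch and estimate uncertainty across batches.

**Reference proteins.** Several will be chosen from the oxoglutarate, dicarboxylate, phosphate and ADP/ATP carriers. A carrier will not serve as a reference for a hit that resembles its own substrates.

**Measurements.** Target and references will receive each hit at 10 and 50 mM, with buffer, detergent and lipid matched wherever feasible. Each shift will be calculated from that protein's own baseline.

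**Ranking.** Proteins will be compared separately at each concentration, with no universal threshold. Compounds that stabilize the target while leaving the references within error will rank first. Shared stabilization will be classed as probably nonspecific, even if it increases with dose. A target response greatly exceeding the references will remain eligible, including for glycine and alanine, which some carriers do transport.

**Confirmation.** Selective shifts will be interpreted as support for binding. Liposome assays will determine transport and will override the thermal ranking. Genetic or metabolomic support will be sought if reconstitution fails.

**Reporting.** If references are unavailable, small glycine or alanine shifts will be described as compatible with nonspecific stabilization, with no claim of a preference for small, neutral amino acids. If they are the only hits, we will report no convincing candidate and expand the library.

**Limitations.** The nonspecific effect has a narrow evidence base and no established mechanism, so its local magnitude will be taken from our reference measurements.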